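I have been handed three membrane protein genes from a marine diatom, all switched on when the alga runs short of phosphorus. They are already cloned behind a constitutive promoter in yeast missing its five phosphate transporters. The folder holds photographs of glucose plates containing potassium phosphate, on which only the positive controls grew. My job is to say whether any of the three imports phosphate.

Those plates made each protein supply all the cell's phosphorus, so I could be missing weak activity. I'll pregrow the yeast with 1 mM glycerol-3-phosphate (G3P), which sustains basal growth, then wash and withhold phosphorus for four hours. I'll spot dilutions on 0, 0.1, 1 and 10 mM phosphate, each with and without 1 mM G3P, reading supplemented plates around day three and the others through day six. G3P feeds the empty vector too, so I need an advantage over it that depends on phosphate. Few proteins have been tested this way, so I'll check hits by radiolabeled uptake.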